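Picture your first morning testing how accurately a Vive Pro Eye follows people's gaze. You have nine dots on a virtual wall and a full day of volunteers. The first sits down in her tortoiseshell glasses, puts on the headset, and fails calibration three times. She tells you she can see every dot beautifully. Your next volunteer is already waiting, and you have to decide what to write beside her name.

A person can see the display while the tracker cannot properly see her eyes. Her frames may have folded the bottom rubber flaps over the infrared illuminators, so writing "untrackable" is premature. Take the headset off. Let it warm enough that nothing fogs when she wears it. Fold those flaps down, keep them down as you ease it over her glasses, and recalibrate. Informal experience says this generally works, and your retry will tell you whether it does for her. Then measure her error on those dots, because glasses still cost accuracy and precision.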